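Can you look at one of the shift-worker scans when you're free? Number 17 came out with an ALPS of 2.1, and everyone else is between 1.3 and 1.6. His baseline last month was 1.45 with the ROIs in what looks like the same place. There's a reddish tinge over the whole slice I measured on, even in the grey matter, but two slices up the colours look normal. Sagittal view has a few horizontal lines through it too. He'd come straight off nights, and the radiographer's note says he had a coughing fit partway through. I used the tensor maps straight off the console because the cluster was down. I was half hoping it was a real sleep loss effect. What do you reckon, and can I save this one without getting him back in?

That's almost certainly the cough, I'm afraid. Motion causes slice dropout, hence the sagittal lines, and lost signal in a left-right weighted volume inflates Dxx, turning the slice red and raising ALPS.

You can probably save it if you have the raw diffusion images, so export them before the console clears them. Scroll through the volumes at that level looking for dark slices. When the cluster's back, run FSL eddy with --repol and refit, or drop the bad volumes and their bvals and bvecs entries. Losing three of 30 directions is usually fine. Process his baseline and everyone else through the same pipeline.

Check the tinge and lines have gone, and don't measure two slices up, as that's different anatomy. If they persist, exclude this scan or repeat it after another night shift.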